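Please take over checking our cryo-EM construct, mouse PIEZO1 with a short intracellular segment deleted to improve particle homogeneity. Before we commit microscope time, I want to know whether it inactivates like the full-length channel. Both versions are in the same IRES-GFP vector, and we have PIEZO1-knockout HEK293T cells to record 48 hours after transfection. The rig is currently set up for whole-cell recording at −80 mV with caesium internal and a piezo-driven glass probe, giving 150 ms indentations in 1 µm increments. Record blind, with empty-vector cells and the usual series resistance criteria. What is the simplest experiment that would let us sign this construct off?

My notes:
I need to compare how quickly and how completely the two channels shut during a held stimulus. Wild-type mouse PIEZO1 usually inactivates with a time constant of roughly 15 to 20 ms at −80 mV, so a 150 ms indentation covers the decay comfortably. What I need to know first is whether a construct that inactivated badly could still give a normal decay. It could if the cell relaxed under the stationary probe, letting channels shut simply because the force had faded. Recording more cells would not remove that bias.

Reasoning gets me only as far as that possibility. Limited experimental evidence suggests that poking sometimes shows little or no change in mutants with large sustained currents under suction. Findings are mixed and relaxation is only the probable explanation, so I should test our deletion directly.

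I'll switch to cell-attached pressure clamp and compare peak with end-of-step current during 500 ms of near-saturating suction, blind and alongside full length. In the same patches, I'll measure how much a conditioning pulse reduces an immediate test response, because deactivated channels reopen and inactivated ones resist. Sign-off will require both results to match, and will state that inactivation was tested with stretch.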